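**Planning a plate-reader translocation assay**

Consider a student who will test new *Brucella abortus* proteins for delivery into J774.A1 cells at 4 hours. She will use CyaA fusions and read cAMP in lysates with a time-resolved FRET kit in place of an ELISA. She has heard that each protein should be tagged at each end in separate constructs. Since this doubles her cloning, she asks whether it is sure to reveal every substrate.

Testing both ends is a dependable way to avoid missing a substrate that reports well from only one of them, and she should do it. It does not guarantee detection of every substrate, since both fusions of a protein could perform poorly.

The need arises before the sample reaches the reader. In these infections, BtpA produces an efficient signal only when CyaA is at its C-terminus, and the same arrangement reduces the signal from BtpB. Both contain a TIR domain, so a shared domain does not identify the better end. Changing the cAMP kit leaves this difference in the lysates. Whatever makes one fusion poorer, building the pair gives the better one a chance to be seen.

The two constructs should share a backbone and promoter, for which bcsp31 is a workable choice. Each is introduced into wild type and a secretion mutant such as virB10, and expression is confirmed by anti-CyaA Western blot. Every experiment includes uninfected cells, CyaA alone and a known substrate such as BPE123–CyaA.

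Reasonable starting conditions are 10^5 cells per well in a 96-well plate and 250 bacteria per cell. After 4 hours, the cells are washed gently five times with PBS and lysed. Readings are converted to cAMP with the kit's standard curve, and background is set from the negative controls measured with that kit.

Each orientation receives its own verdict. A signal above background that clearly falls in the mutant supports secretion-dependent delivery, whereas one that persists does not. A negative from a single orientation is inconclusive even when the fusion is expressed.

When both are negative and the controls work, she should assess the fusions by blot and by calmodulin-stimulated cyclase activity in bacterial lysate, then repair and retest any that are scarce, clipped or inactive. If she cannot make those checks, she records the result as inconclusive. If both are intact and active, she reports "translocation not detected" at 4 hours.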